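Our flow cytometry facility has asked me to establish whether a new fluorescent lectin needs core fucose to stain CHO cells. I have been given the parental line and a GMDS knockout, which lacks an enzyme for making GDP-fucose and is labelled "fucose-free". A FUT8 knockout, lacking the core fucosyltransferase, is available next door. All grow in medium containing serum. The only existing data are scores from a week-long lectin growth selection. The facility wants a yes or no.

The label describes what someone expected the deletion to do. GMDS supplies a precursor, and cells can also make GDP-fucose by salvaging fucose from their surroundings. FUT8 performs the attachment itself. If a little core fucose remains in the GMDS line, a dilute lectin might still find plenty of sites, and I would wrongly report that fucose is unnecessary.

I will therefore borrow the FUT8 line as my candidate negative and treat the GMDS line as a possible responder. The selection scores cannot validate either. Growth over a week depends on uptake and recovery as well as binding, so it could exaggerate or conceal a difference in staining.

First I will grow all three lines in the same medium and serum batch. Then I will pilot them at the lectin concentration and incubation time that the facility actually uses, keeping cell numbers equal. Each line gets a stained tube and a mock-stained tube. I will also include an established core-fucose reagent to check that the FUT8 line behaves as expected.

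Next I will gate on live single cells, with identical instrument settings throughout. For each line, I will subtract the mock median fluorescence from the stained median and divide by the same difference for the parent. I will repeat this with at least three independent cultures. A line counts as negative only if its stained and mock signals match.

If the FUT8 line is negative and the GMDS line stains, that supports a core-fucose requirement with an incomplete supply block. I will check by analysing released N-glycans. If both stain fully, I will confirm that core fucose is absent before calling it dispensable.

I cannot predict how much salvage this medium supports, and the GMDS line may turn out to be a perfectly good negative. It has to show that on the cytometer.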